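Can something be plentiful and still escape detection? Enzymes that detect a sugar polymer secreted by diatoms can give no signal in concentrated culture medium that contains it. Other polymers, concentrated alongside, possibly block the enzymes until further purification.

In mass spectrometry of blood plasma, certain amino acids give stronger signals once most of the sodium is removed, even when detected in sodium-bound form. Sodium probably hinders their conversion into measurable ions. In both cases, the target's companions seem to muffle it.

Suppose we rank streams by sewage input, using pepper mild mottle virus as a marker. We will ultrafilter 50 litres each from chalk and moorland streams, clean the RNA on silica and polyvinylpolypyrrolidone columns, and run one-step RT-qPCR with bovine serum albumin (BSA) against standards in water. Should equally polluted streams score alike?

Not necessarily. Like the diatom polymers, humic substances from decayed plants are concentrated with the target. Enough can survive both columns to hinder the enzymes, while the standards run freely. Moorland streams may therefore look falsely clean.

Here the help can come from an additive. BSA alone may gain one amplification cycle or none, whereas T4 gene 32 protein can bring detection forward by roughly five to eight. Include it at 25 ng/µL with 400 ng/µL non-acetylated BSA, in standards too. Results differ between laboratories, so spike target RNA into each extract and into water, allowing for virus already present. If an extract lags by over two cycles, dilute and retest before ranking it.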